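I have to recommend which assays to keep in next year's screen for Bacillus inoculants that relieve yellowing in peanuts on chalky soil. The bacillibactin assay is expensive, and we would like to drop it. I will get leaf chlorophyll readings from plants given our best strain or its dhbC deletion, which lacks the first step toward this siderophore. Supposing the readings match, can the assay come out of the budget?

Dropping it assumes that the mutant makes no bacillibactin in soil. Yet its assembly enzymes remain, and neighbors might provide the intermediate, 2,3-dihydroxybenzoate. Feeding bypasses an early block in DAPG synthesis in Pseudomonas protegens lacking GacA, so I should check ours.

I'll request an in-frame deletion of the later gene dhbF in the same strain and compare all three in chalky soil. Cultures of each will get a harmless dose of intermediate, alongside solvent and cell-free controls, for bacillibactin and iron-binding measurements. Restored production would make matching dhbC readings inconclusive. The assay stays until these results arrive.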